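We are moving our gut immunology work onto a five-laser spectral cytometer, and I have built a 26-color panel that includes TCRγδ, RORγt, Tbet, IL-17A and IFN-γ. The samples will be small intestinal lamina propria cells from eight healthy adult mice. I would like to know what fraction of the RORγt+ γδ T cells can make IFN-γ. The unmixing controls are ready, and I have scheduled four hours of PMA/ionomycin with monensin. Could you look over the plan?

Give the cells 3 hours with mouse IL-23 at 40 ng/mL first, in complete medium at 37°C with no transport inhibitor. Then add PMA to 50 ng/mL, ionomycin to 750 ng/mL and GolgiStop (monensin) to 1 µL/mL. After another 3.5 hours, wash in cold PBS and stain.

Your current schedule draws almost no IFN-γ from this population, so even perfect unmixing would show capable cells as negative. Priming with IL-12 would recover only some of them, mainly because it is worse at eliciting cells that make IL-17A and IFN-γ together.

Run monensin alone and your original stimulation alongside the primed well for each mouse. Within live RORγt+ γδ T cells, add the IFN-γ+IL-17A+ and IFN-γ+IL-17A− percentages and subtract the monensin-only value. Report both subsets and name the stimulus. If the primed well is blank, check IL-23 activity and your Tbet channel before believing it.

The evidence for the margin over IL-12 is limited, so measure it with a paired well primed with IL-12 at 20 ng/mL.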